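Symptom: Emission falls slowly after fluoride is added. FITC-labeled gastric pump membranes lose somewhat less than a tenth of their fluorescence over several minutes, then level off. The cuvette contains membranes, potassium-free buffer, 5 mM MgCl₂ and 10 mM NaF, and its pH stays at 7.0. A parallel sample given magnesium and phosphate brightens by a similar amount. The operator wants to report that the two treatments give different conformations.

A falling FITC signal is suspect when aluminum fluoride is present, because that mixture can quench the label nonspecifically. This cuvette contains no aluminum, and a slow, modest decline is the normal response to magnesium fluoride.

Proceed with the ordinary analysis. Record through at least seven half-times, correct for dilution and drift, and calculate 100 × (plateau − baseline)/baseline for both samples. Report the opposite signs as evidence that the magnesium fluoride state differs from true E2P, with the decline being consistent with separation of the actuator and nucleotide domains.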